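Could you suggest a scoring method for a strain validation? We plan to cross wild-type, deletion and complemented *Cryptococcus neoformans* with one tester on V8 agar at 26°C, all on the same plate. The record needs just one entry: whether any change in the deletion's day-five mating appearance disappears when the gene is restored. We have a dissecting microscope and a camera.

Most people would worry about variation between batches of V8, but sharing a plate takes care of that.

You will be viewing an induced response long after its start, when a fast, finished response can resemble a feeble one. Crosses lacking a repressor can filament by about 8 hours and later show thin fringes. Not every lab finds this, so anyone assigning a direction should check onset and the interior of a dilute spread.

Your entry assigns no direction, though. Whether a fringe is thin through haste or weakness, its restoration ties the change to the gene. Use ordinary spots with matched cell counts, photograph them on day five, and record whether the complemented fringe matches wild type.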